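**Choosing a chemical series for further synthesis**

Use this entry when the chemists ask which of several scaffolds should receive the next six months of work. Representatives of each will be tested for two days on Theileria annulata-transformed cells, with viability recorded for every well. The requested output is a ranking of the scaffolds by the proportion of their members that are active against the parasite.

1. Define activity by parasite nuclei per host cell. Related compounds can reduce load about as much as buparvaquone while hosts grow normally, so viability could bury a whole series.
2. Image every representative after 48 hours at 10 µM, because preselecting on viability restores that bias. Use DAPI, anti-H3K18me1 and 30 fields per condition.
3. Include vehicle to set the baseline and 50 ng/mL buparvaquone to show that a reduction is detectable.
4. Rank scaffolds by the fraction of members lowering the count, and send the chemists that ranking.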